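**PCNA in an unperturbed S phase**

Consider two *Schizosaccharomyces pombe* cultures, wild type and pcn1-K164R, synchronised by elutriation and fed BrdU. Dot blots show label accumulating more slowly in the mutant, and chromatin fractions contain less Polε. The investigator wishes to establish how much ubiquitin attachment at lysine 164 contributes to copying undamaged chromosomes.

This pair exaggerates the contribution, because the substitution apparently weakens PCNA itself. Bulk synthesis is almost normal without the ubiquitin ligase Rad18, and Polε binding survives removal of either Rad18 or the SUMO ligase Pli1. Neither defect should therefore be ascribed to missing modification.

Since laboratories disagree, verify this with both deletions and rad18Δ K164R. Assign to ubiquitylation only phenotypes common to rad18Δ and K164R that combining them does not worsen. Then work chiefly with rad18Δ, seeking delayed late regions at matched overall replication, diminished chromatin-bound PCNA and additional single-stranded gaps.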